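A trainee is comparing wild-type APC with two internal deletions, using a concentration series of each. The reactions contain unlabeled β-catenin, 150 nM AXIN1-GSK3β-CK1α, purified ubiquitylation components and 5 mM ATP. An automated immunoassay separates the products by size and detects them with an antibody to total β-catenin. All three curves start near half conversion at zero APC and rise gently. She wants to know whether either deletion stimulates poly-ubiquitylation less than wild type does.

Slowing GSK3 reduces β-catenin ubiquitylation more when APC is absent than when it is present, because APC accelerates phosphorylation.

**1. Do her similar curves show that the proteins are equivalent?** They do not. Unrestrained AXIN1-bound kinases start every curve halfway to its ceiling, squeezing real differences together. Adding more APC cannot lower that starting point.

**2. What should she change?** She should include one partially inhibitory CHIR-99021 dose at every APC concentration, zero included. About 5 µM for 30 minutes may open a roughly sixfold window. The optimum is uncertain for this design, so she should first scan 0 to 20 µM with matched solvent, with and without 200 nM wild type. She needs the greatest ratio that preserves detectable basal product and leftover substrate.

**3. How should she score and control the new curves?** She should define f as the fraction of β-catenin carrying more than two ubiquitins. At matched APC concentrations, she calculates [f(deletion) − f(zero)]/[f(wild type) − f(zero)] across three independent experiments. Kinase-dead GSK3β supplies the negative control, since this inhibitor dose permits phosphorylation.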